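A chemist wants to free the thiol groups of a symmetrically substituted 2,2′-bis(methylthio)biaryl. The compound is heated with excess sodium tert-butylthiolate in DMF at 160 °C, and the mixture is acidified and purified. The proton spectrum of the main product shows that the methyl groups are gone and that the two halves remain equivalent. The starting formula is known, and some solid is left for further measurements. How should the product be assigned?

Determine how many sulfurs remain before asking about their oxidation state, and treat the dibenzothiophene as the leading candidate. The reason follows from how each signal arises.

Replacing both methyl groups with hydrogen gives the dithiol, a net loss of C₂H₄. Air oxidation removes two more hydrogens to give the cyclic disulfide. In hot thiolate, however, the biaryl can also lose one sulfur and close a ring through the other, a net loss of C₂H₆S.

Every route erases the SMe singlet. Every route also preserves the symmetry and leaves each aromatic hydrogen with the same neighbors, so the splitting cannot identify the product. An absent SH signal fits either cyclic compound.

Composition does differ, which gives the first step. From the starting monoisotopic mass M, calculate M − 28.031 for the dithiol, M − 30.047 for the disulfide and M − 62.019 for the dibenzothiophene. Measure the accurate mass with soft ionization, adding sulfur analysis if fragmentation could account for the missing atom.

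Geometry gives the second step. The compounds with two sulfurs are twisted, whereas dibenzothiophene is flat, with deshielded bay protons ortho to the biaryl bond. With 5,5′ substituents, these show couplings of no more than about 2 Hz. Look for them above roughly δ 8 in CDCl₃, using similarly substituted references.

Bonding gives the third step. A disulfide can be reduced reversibly to thiol, but a dibenzothiophene has no sulfur–sulfur bond and should survive borohydride.

Finally, identical compounds give identical spectra however they were made. To confirm a product from a 5,5′-diaryl precursor, take dibenzothiophene through 2,8-bromination, Miyaura borylation and Suzuki coupling, and compare the two samples.

Little is known about the scope of this closure, and other conditions may retain both sulfurs. If you need both, try less heat or time and repeat the mass measurement.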